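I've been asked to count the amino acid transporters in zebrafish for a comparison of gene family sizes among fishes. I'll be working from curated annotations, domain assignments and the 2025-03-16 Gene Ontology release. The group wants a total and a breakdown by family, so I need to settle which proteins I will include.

I can't simply count everything under GO:0015171. This release wrongly nests glutamate-gated ion channels there, though they pass inorganic ions, and filtering by evidence leaves that link intact. It demonstrably mislabels AtGLR3.3 in Arabidopsis. How much it affects zebrafish isn't established, so I'll compare my lists before and after cutting the branch, making sure familiar carriers survive.

I'll drop GO:0004970 and every descendant from my allowed terms, and then match direct annotations only. After going through the families and domains, and tracing any remaining channel, I'll report the pruned count.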